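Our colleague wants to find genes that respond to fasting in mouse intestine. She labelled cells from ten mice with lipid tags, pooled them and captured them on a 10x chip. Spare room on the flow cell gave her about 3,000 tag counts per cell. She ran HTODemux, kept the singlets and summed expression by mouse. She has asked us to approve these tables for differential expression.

Deep tag sequencing can make HTODemux mislabel singlets as doublets, so these tables may be missing good cells. Above roughly 100 counts per cell, prefer deMULTIplex2 or CellBouncer's demux_tags. Before rebuilding the tables, compare old and new doublet fractions with D × (1 − Σp²), where D is the chip's expected doublet rate at her recovery and p is each mouse's share. Check the replacement for too few doublets and excess unassigned cells. Evidence for the depth effect is limited, so she should downsample tag reads and see whether any surplus doublets disappear.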